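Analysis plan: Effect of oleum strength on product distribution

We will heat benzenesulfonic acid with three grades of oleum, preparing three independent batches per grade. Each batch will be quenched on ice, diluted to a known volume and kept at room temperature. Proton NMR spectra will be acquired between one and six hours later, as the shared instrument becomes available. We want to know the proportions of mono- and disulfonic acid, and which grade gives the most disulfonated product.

We considered whether the variable wait could distort the comparison. It could with a hydroxyl-rich arene such as emodin, whose di- and trisulfonated forms give way entirely to one monosulfonic acid after about three hours in acetonitrile/hexane at room temperature. Our substrate carries no activating group, and desulfonation of such rings generally requires hot aqueous acid. Our quenched solutions will never be heated. We will therefore take one spectrum per batch as its final composition, with no holding step or correction for elapsed time.

1. We will mix each solution thoroughly, withdraw a measured aliquot and dilute it in deuterium oxide containing a known amount of an acid-stable internal standard.
2. All spectra will be acquired with the same settings, including a delay long enough for full relaxation. The probe will be tuned for each sample because the solutions are strongly ionic.
3. We will assign signals using authentic compounds at similar acidity, correct the phase and baseline, and integrate one resolved signal per species.
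4. Each integral I will be divided by its proton count n. Mole fractions will then be calculated as xᵢ = (Iᵢ/nᵢ)/Σ(Iⱼ/nⱼ).
5. The internal standard will provide absolute yields and a mass balance. We will investigate any substantial shortfall or unassigned signal before including that batch, since side products such as sulfones can form.
6. We will report every batch value, together with the mean and standard deviation for each grade. Differences between grades will be given with confidence intervals, treating the batch as the unit of replication.

The grade with the highest disulfonic acid yield will be selected, with preference for the weaker oleum if the difference is too small to matter in practice. Its product will go directly to routine isolation as a salt, and its substitution pattern will be confirmed by NMR.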